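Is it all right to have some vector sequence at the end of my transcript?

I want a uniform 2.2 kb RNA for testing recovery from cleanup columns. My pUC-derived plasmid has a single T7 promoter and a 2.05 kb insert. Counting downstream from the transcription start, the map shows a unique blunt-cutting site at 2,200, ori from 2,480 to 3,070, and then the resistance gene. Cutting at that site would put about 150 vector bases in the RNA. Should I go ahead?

Go ahead with that cut. What matters is which part of the vector gets transcribed. When T7 polymerase has to travel through a pUC origin, something like half the transcripts can end inside it, although maps mark no terminator there. Your template ends at 2,200 and the origin begins at 2,480, so the enzyme leaves the DNA 280 bases before that region would start. You have no need for extra insert or a different plasmid.

Digest to completion and compare an aliquot with uncut plasmid on a gel, since surviving circles would give overlong RNA. Purify the linear DNA and try a small transcription. After DNase treatment, check on a denaturing gel that the product runs as one band at 2.2 kb, as you would with any new template. Then make the full batch.

For your recovery tests, remove unincorporated nucleotides before measuring the input by absorbance, or they will make the columns look worse than they are. The 150 vector bases are harmless for this purpose.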